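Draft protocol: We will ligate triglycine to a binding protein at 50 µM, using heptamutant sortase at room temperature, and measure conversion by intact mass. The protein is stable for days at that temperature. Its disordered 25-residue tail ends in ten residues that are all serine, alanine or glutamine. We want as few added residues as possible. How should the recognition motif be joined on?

Comments: Degradation on the bench is no concern for a protein that lasts for days. The design does put an enzyme's target beside native sequence, and neighbouring residues can slow processing even at an exposed site. With sortase, a cluster of aspartates and glutamates just before the motif can leave ligation incomplete for hours, and calls for one glycine as a spacer, or ten glycine and serine residues for speed.

That problem requires acidic neighbours, however, and the last ten residues here include none. Direct attachment is the sensible design.

1. Fuse the motif straight to the tail, with the customary glycine after it.
2. Mix the protein with 10 µM sortase and 10 mM triglycine.
3. Follow the intact mass as planned, and purify when product levels off.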